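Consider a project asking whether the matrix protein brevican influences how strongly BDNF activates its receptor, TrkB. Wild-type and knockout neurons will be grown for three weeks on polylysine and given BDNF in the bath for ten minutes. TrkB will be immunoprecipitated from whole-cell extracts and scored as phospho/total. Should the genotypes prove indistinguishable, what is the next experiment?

**Analysis.** Begin by asking what has been folded into the score. It covers molecules in different circumstances, only some of which receive the stimulus. Whenever such contributions are merged, silent ones weaken the signal and contrary changes subtract. Recordings from stimulated brains offer an extreme example: a cell that fires precisely at two moments half a cycle apart appears unsynchronised once its spike phases are averaged.

The resemblance is arithmetical only. Here, a drop in the share of TrkB facing the bath could offset stronger activation of that share, and brevican would be wrongly dismissed. The muscle receptor MuSK behaves this way when collagen Q is lost, despite an unchanged total. For TrkB, both the existence and the direction of a shift must be tested.

**Next experiment.** Repeat the stimulation with companion dishes reserved for measuring surface TrkB. Withhold BDNF from these, because activated receptors may move inward. Expose the intact neurons to membrane-impermeable biotin, quench, extract and capture with streptavidin, verifying that cytosolic proteins stay behind. Within each replicate, obtain knockout-to-wild-type ratios for phospho/total (R), total TrkB (T), and captured TrkB over a stable surface control (S). Report overall phosphorylation, R, alongside S and phosphorylation per surface receptor, R × T/S.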